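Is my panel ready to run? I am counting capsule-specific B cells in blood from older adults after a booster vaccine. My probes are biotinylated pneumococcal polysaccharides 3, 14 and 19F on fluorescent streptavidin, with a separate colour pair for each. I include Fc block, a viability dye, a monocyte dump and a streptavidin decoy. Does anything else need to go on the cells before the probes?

**Best answer:** No, you can proceed with that panel.

An extra step matters when the polysaccharide carries sialic acid, as group B Streptococcus capsules do. Those probes stick to some B cells, apparently through Siglecs, and dumps, decoys and double labelling all let such cells through. There you would pre-block with 10 µg/mL anti-Siglec-9 and count only cells with exactly the assigned pair.

Your capsules are pneumococcal 3, 14 and 19F, none of which is sialylated. That route of binding is absent, so the antibody is unnecessary.

Do your viability, Fc block and surface staining as usual, and save some cells without probes as a control. Incubate the others with multimers at about 5 µg/mL for 30 minutes on ice, then wash. Among live, dump-negative, decoy-negative B cells, score those with both colours of one serotype and no additional probe colour. An unused colour pair, if you have one, estimates background. Routine competition with unmodified polysaccharide should reduce only the matching population, and you can then read the counts as serotype-specific frequencies.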